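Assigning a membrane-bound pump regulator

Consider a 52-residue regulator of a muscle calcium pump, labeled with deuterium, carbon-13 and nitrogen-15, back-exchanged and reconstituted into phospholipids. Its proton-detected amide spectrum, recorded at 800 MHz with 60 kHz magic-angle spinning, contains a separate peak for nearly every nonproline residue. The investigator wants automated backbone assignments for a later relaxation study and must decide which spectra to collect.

Near 280 residues, overlapping amides can make carbon shifts hard to group, which justifies budgeting an extra 4D or nitrogen-linking pair. This chain has only 52 residues and its amides are separate, so each carbon peak can be traced to one amide. The standard set is appropriate.

Record (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH. Submit the peak lists and sequence to FLYA, which connects neighbors through matching CA, CO and CB shifts. Retain shifts that agree in at least 80% of runs, and confirm the resulting stretches in the spectra.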